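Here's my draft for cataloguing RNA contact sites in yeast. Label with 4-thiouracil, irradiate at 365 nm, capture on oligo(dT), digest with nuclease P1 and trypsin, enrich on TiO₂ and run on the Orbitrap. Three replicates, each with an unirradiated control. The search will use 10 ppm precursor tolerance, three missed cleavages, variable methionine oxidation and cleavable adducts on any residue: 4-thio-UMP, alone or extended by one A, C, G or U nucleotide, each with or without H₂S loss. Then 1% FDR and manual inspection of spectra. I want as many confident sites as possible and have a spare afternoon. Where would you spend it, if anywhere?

Your unirradiated controls and three replicates address the main sources of false sites. TiO₂ will also collect ordinary phosphopeptides, but those should appear without irradiation, as should noncovalent peptide and RNA associations. Three missed cleavages allows for trypsin being obstructed near a crosslink, and 10 ppm is comfortable for an Orbitrap. Oligo(dT) restricts you mostly to polyadenylated RNA, but changing that would be a different project.

The adduct list is less secure, because it treats the crosslinked material as one narrow chemical family. Allowing attachment to any residue does not allow for different residues forming different products. Retention or loss of H₂S is a reasonable expectation, but thiols, amines and aromatic side chains need not react alike, and the products can undergo further oxidation, hydrolysis or loss of water or ammonia. The RNA remnant can vary too. Nuclease P1 may be hindered more at some contacts than others, leaving three nucleotides, and the phosphate count may differ from the one you assume.

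Any such product has a precursor mass outside your list. Making the adducts cleavable handles losses during fragmentation, but cannot rescue a precursor that already has an unexpected mass. Neither the FDR nor inspection of accepted matches would warn you, since those spectra would mostly remain unassigned. I cannot tell how many you would lose, but the risk is of missing whole classes of contact. Adding every conceivable adduct is a poor remedy, because the larger search space costs identifications at 1% FDR.

I would spend the afternoon setting up an open, mass-tolerant search, covering shifts up to about 1,100 Da and allowing for labile adducts, to run on your first irradiated sample and its control. Look for recurring shifts that depend on irradiation and are supported by good peptide fragment series and nucleotide-derived ions. If any fall outside your list, add just those, then run the final 10 ppm search on all replicates at 1% FDR. If none do, keep the present list. The bench protocol can stay as drafted in either case.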